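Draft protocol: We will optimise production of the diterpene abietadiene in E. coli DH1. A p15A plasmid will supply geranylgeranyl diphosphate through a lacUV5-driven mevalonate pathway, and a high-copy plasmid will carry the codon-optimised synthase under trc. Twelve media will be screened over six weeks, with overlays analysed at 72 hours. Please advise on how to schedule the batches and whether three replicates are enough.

Comments: The schedule commits six weeks to nutrition before establishing that the last enzyme can use what it already receives. When a terminal step is saturated, improvements in supply barely register, and a build-up of intermediate may even oppose them. Replication won't recover differences that the bottleneck has erased.

Your synthase could be such a step, so the media might look alike, or be ranked for a strain that you later replace. Sesquiterpene synthases can be limiting under high-copy trc despite codon optimisation, probably with added feedback from FPP. T7 roughly triples titre for some bacterial enzymes but adds only about 20% for one plant enzyme. Whether your diterpene synthase benefits needs testing first.

1. Clone the synthase alone under T7 on a ColE1-type plasmid.
2. Put the T7 and trc versions separately into DH1(DE3), retaining the moderate lacUV5 pathway.
3. Compare them in triplicate in one medium, at several IPTG levels, at 24, 48 and 72 hours. Measure soluble synthase and precursor if possible.
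4. Use the better strain's flask-to-flask variation to set replicate numbers, then screen the media with that strain, including a reference medium in every batch.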